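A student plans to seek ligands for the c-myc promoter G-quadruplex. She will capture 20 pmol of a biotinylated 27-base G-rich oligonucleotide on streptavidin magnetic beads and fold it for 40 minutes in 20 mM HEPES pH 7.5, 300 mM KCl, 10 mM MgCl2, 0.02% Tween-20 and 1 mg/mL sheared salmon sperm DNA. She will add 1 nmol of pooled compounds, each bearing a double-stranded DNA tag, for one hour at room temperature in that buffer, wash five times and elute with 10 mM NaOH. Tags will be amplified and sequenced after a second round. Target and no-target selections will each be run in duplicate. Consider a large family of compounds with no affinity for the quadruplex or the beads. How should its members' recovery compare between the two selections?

If this screen produced reproducible false hits despite clean controls, I would look first at binding between tag and target. The no-target beads cannot reveal it, because they lack the oligonucleotide, and duplicates would simply repeat it. A family sharing a C-rich code could then be enriched regardless of its chemistry.

For that to happen, though, the tag must offer a complementary stretch and the target must expose its guanines. The tags are already paired, and the c-myc quadruplex is very stable in 300 mM potassium at room temperature. Opening both structures within an hour is unfavourable, and pairing with the short loops or flanks is unlikely to survive five washes. The salmon sperm DNA also provides a large excess of competitor for nonspecific association. I would expect little recovery by this route.

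The step that could weaken that protection is the NaOH elution, which can denature tags before round two. Many encoded libraries join the two strands covalently through the headpiece, so they snap back on neutralisation. If hers have separate strands, some could remain single-stranded, so she should check the design and neutralise the eluate before reuse. Even then, enrichment would require a substantial match to a target that remains mostly folded. That might affect occasional codes, but it is unlikely to lift a large family with varied tags.

The family should therefore be recovered at similarly low background levels in both selections, with no reproducible target-dependent enrichment. Many individual members will have zero or a few reads, so she should compare totals across the family. Its share of reads may be somewhat lower with the target if real binders take up much of the sequencing. The design is reasonable as it stands, with hits confirmed in the usual way by resynthesis without their tags.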